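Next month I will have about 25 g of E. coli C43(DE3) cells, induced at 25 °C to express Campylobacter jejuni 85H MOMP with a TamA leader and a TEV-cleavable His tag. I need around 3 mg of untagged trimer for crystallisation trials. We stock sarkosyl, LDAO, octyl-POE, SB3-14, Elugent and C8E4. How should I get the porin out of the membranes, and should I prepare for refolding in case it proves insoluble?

Put your total membranes straight into 5% Elugent, with no sarkosyl beforehand. After the conventional sarkosyl step, this construct remains insoluble in LDAO, octyl-POE and SB3-14, even though a two-step extraction succeeds in C. jejuni. That result is easily mistaken for misfolding. Direct extraction does much better and gives folded trimers, so you need not plan on refolding.

Untreated membranes also respond to 1% SB3-14, but TEV may be inactive in it, whereas cleavage works in Elugent.

Extract overnight at 4 °C in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl, then clear at 100,000 × g for an hour. Dilute fourfold and load onto nickel overnight in the cold. Using 0.25% Elugent, wash at 30 mM imidazole and elute at 250 mM. Add 1 mg of His-tagged TEV and dialyse overnight at room temperature into 10 mM imidazole buffer. Collect the flow-through from a second nickel pass and gel-filter into 0.45% C8E4.

Your 25 g should give roughly 5 mg, so commit the batch to this route.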